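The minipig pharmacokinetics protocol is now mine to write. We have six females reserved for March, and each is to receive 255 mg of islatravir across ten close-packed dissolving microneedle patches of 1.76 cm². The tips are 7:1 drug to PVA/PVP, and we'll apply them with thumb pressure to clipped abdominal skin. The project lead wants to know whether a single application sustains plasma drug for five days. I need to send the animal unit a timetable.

Ordinarily I'd copy the 24-hour wear from the rat protocol and cite excised piglet skin in support, but both models overstate how fast these tips dissolve in a live minipig. They are nearly all poorly soluble drug and can need upwards of two days there. After one day we'd be stripping off most of the dose. Less than a hundredth would reach the circulation, plasma drug would become undetectable, and I'd wrongly tell the lead that five days is out of reach.

Perhaps the thick skin, with no eccrine sweating, provides too little water, or perhaps the needles only go partway in. Neither idea has been tested, and I don't need to choose between them to fix the timetable.

Covered wear for 48 hours dissolves most tips and gives at least five days of detectable drug. I should warn the lead that absorption will range over roughly 5–60%, and that about two-fifths of the load stays in the patches. I'll need intravenous data to estimate uptake, because drug missing from a patch hasn't necessarily been absorbed.

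The unit gets a timetable with dressing checks on day one and removal at hour 48.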